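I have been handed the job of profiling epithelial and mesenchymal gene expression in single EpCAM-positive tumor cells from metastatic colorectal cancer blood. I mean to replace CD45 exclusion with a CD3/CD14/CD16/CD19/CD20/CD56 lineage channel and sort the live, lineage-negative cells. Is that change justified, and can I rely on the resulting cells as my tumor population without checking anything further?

Yes, the change is justified. In this disease, some CD45-positive, EpCAM-positive cells have tumor copy-number alterations, and excluding CD45 loses them.

I cannot skip verification, though. The lineage gate rescues only some, and its purity and losses remain unquantified. Contamination matters especially here, because leukocytes express vimentin and could masquerade as a mesenchymal state. The gate might also reject tumor cells, given that CD3 and CD14 turn up on some in breast cancer and CD16 on some in pancreatic cancer.

So I will Fc-block mononuclear cells from 5 mL of undepleted blood and record CD45 separately for subdivision. I will keep EpCAM-positive cells from both sides of the lineage gate, in different plates, and image them for nucleated, tumor-like singlets. Matching volumes from healthy donors will show my background. Where feasible, I will also compare copy-number profiles with each patient's leukocytes, sorting generously because perhaps only a quarter will pass sequencing quality control.

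I will adopt the new panel and score expression states only in cells that survive those checks, subset by subset.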